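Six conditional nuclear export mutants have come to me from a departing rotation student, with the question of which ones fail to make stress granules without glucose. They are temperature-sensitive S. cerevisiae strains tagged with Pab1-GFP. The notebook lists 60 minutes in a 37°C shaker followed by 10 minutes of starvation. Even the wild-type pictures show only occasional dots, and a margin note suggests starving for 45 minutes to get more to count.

Would waiting longer help? Probably not, since granules appear in roughly 10 minutes and may be dissolving by 30. Slow assemblers could also catch up. My first suspect is the hour in the shaker, which can suppress the response even in wild type.

So I need less heat. I'll run wild type through the entire assay with holds of 0, 10, 20, 30 and 60 minutes, subtracting the fed percentage of foci-positive cells from the starved percentage. Only holds giving nearly the unheated value qualify. The guidance comes from a single lab using rich medium, so I need this check.

I expect to settle on 10 minutes in prewarmed 37°C glucose medium, then 10 in warm medium with or without glucose, then immediate imaging. Half of each mid-log culture will go through the washes at 25°C. After blind scoring of three biological replicates, 100 cells or more per sample, I'll test for a genotype-by-temperature interaction.

Alleles showing nothing get a second chance with 60 minutes at 33°C. Without evidence that export actually stopped, I'll list them as unresolved.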